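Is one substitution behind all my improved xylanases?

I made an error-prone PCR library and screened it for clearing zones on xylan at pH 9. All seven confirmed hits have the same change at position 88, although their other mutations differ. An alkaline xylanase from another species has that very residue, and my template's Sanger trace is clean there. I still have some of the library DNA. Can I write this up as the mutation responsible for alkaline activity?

For now, its effect is unknown, and I would suspect library background. Sanger sequencing can overlook variants below about 15–20%, and PCR or cloning bottlenecks can make one dominant before screening. Its descendants then differ in their other mutations, just like yours. Neither the homolog nor another template trace settles this.

Transform your leftover library, select only for the plasmid, and sequence about four colonies picked blindly. List all changes, including silent ones that might reveal shared ancestry, and count duplicate hits once.

If those colonies carry the change at 88, it is probably background. Use them to estimate its starting frequency f. A neutral change reaches all seven hits with probability f^7, nearly half when f is 0.9. If they lack it, sequence more before claiming enrichment, because four colonies miss a 20% variant about 40% of the time.

Among the other mutations, favor clustered or chemically similar ones. Test each, and 88, singly in a purified, verified parent, against that parent in fresh cells. Retry any failures together with 88.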